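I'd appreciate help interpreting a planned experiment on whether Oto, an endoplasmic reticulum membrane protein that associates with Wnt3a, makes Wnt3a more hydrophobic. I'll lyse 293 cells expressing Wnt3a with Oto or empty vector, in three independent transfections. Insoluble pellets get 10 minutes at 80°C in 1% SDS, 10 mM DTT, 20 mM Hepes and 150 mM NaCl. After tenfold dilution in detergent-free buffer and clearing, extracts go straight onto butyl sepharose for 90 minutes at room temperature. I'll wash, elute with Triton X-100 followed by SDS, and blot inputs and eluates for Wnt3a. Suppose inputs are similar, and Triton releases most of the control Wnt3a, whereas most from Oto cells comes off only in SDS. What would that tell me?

It would indicate that Oto makes the Wnt3a in this insoluble fraction more hydrophobic. With similar inputs, needing SDS where Triton previously sufficed means tighter binding to the butyl groups.

Could Oto, being a membrane protein, simply be tethering Wnt3a to the beads? That would require most of the Wnt3a to stay bound through 80°C in 1% SDS and DTT, or to rebind afterwards. This treatment unfolds proteins and breaks ordinary noncovalent and disulfide-linked complexes, and near-complete reassembly in a diluted extract still containing 0.1% SDS is unlikely. The shift therefore points to a stable change in Wnt3a itself, such as an added lipid, although elution alone cannot identify the modification.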